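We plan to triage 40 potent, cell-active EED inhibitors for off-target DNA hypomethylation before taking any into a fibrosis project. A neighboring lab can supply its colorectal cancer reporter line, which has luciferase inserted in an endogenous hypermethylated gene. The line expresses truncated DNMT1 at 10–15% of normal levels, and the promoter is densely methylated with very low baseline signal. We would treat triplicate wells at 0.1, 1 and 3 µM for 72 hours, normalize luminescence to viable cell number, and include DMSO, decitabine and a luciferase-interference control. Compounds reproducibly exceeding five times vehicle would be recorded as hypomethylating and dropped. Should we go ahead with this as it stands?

The decision rule treats luciferase induction as evidence of DNA hypomethylation, so it holds only if these compounds have no other likely way to activate the reporter.

Several ordinary problems are already covered. Normalization accounts for moderate differences in cell number, the interference control addresses direct effects on luciferase, and decitabine shows whether 72 hours allows detectable reactivation. A very low baseline makes fold changes unstable, but requiring reproducibility limits chance hits.

The harder problem is the compounds' intended activity. EED is a core subunit of PRC2, so potent, cell-active inhibitors should lower H3K27 trimethylation at these doses. That can derepress genes without any loss of DNA methylation. In favor of the assay, densely methylated promoters usually stay silent when PRC2 alone is inhibited. However, this line has only 10–15% of normal DNMT1, in truncated form. Many genes hypermethylated in colorectal cancer are also Polycomb targets, and weakening methylation maintenance can make their silencing more dependent on PRC2. Dense methylation and low baseline signal show that the promoter is off, but do not show that it will stay off without PRC2. From such a baseline, even slight derepression could exceed fivefold.

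Whether this particular locus responds that way is unknown, and none of the controls would distinguish that response from demethylation. Because all 40 compounds share the mechanism, the error would be systematic and could preferentially remove the best EED inhibitors.

The plan should not proceed with its present rejection rule, because the risk of discarding compounds for on-target activity is substantial. The reporter should serve only to flag candidates, with a compound recorded as hypomethylating and dropped only if direct bisulfite measurement, at the reporter promoter and a repeat such as LINE-1, shows methylation loss relative to vehicle.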